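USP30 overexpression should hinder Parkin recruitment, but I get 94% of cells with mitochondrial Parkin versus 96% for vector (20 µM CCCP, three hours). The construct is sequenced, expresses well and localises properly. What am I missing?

Your assay is probably saturated. Three hours of 20 µM CCCP may drive PINK1 and Parkin hard enough to overwhelm USP30, and cells with much less mitochondrial Parkin still score positive.

Fix at 15, 30, 45, 60 and 90 minutes using 1, 2.5, 5, 10 and 20 µM CCCP. Compare at the lowest reliably effective dose and where about half the vector cells show recruitment. Alongside percent positive, measure background-subtracted Parkin intensity on mitochondria outlined by an independent marker, at fixed, unsaturated exposure. Score blind in cells with similar, modest Parkin expression, ideally including catalytically dead USP30 C77S. Keep serum constant because it affects CCCP potency.

If the intensity curves overlap across doses, look downstream, where USP30's effect is better established. Measure TOM20 ubiquitination and loss, or mitophagy with mt-Keima, using oligomycin plus antimycin A for the latter because CCCP disturbs lysosomal pH.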